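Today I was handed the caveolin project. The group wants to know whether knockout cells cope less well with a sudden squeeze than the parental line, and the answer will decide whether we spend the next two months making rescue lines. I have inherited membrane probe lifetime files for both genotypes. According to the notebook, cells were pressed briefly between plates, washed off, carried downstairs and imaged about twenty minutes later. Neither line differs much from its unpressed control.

I can't drop the rescue work on these files. Two lines could have very different peaks and both be back at rest after twenty minutes. I need to stop the clock at the bench, and fixation should let me, because a Flipper-TR lifetime increase can persist in cells stained alive and fixed before they relax.

I'll label both lines at 1 µM for 40 minutes at 37 °C. Then I'll take unpressed, freshly pressed and ten-minute recovery samples into 4% paraformaldehyde for 15 minutes at room temperature and rinse twice. The fresh samples must go in within about a minute, with identical delays, or my handling could masquerade as a genotype effect.

I'll image equators, fit two exponentials and use the photon-dominant lifetime. The knockout may alter lipid composition, so each line gets compared with its own fixed baseline, without conversion to absolute tension.

The technique is thinly tested, and retention might differ between lines. Each therefore needs a fixed isotonic and hypoosmotic pair, with the swollen cells reading higher, before I make a recommendation.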